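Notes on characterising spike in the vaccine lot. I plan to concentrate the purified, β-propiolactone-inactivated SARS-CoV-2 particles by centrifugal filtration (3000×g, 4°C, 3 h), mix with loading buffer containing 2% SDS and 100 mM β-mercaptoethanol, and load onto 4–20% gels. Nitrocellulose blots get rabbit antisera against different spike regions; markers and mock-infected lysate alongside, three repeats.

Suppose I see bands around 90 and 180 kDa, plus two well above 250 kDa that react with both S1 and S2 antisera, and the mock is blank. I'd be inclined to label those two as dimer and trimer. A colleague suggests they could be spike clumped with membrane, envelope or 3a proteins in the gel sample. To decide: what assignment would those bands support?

I start with the antibodies. Both slow bands contain S1 and S2 epitopes and are absent from the mock, so they contain spike and are not simply S2 oligomers. A 180 kDa chain would give a dimer near 360 kDa and a trimer near 540 kDa, which fits, although sizing above the top marker is rough.

Could my colleague be right? Hydrophobic coronavirus proteins, particularly M, can aggregate in SDS, especially on boiling. But M, E and 3a are only about 25, 8 and 31 kDa, and E and 3a are scarce in virions. Mimicking one extra spike chain would take roughly seven M molecules, and a second band would need another preferred number. I would expect such clumping to give a smear, a closely spaced ladder or material stuck in the well. Two discrete bands are much more simply explained by a naturally trimeric protein that has incompletely dissociated or become partly cross-linked.

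I would label them as SDS-resistant spike oligomers, most likely dimer and trimer, with the 180 kDa band as full-length monomer and the 90 kDa band as S2 if its reactivity agrees. An anti-M blot would provide an optional check. I would not infer from these bands that free dimers or prefusion trimers exist in the lot.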